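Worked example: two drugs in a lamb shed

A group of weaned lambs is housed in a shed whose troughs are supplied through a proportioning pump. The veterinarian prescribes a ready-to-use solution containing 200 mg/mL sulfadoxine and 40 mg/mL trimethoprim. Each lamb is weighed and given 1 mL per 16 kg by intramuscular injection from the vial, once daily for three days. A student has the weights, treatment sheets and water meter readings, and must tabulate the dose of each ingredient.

Begin by tracing the route from container to animal. When a combination is diluted into a concentrated aqueous stock and pumped through drinking lines, its less soluble component may be largely lost on the way. In that setting, each ingredient needs its own assay at the trough. These lambs received the manufacturer's solution by injection, so the labelled concentrations and their ratio apply, and the ordinary calculation is sufficient.

First, confirm from the records that the product was in date and was stored and handled as directed. Check that the label expresses both strengths per millilitre.

Second, take each lamb's weight and the volume actually injected from the treatment sheet. A 32 kg lamb should have received 2 mL. Note any missed or incomplete injection.

Third, calculate dose (mg/kg) as volume (mL) × labelled concentration (mg/mL) ÷ body weight (kg). For sulfadoxine, this is 2 × 200 ÷ 32 = 12.5 mg/kg.

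Fourth, obtain the second ingredient in the same way. Trimethoprim is 2 × 40 ÷ 32 = 2.5 mg/kg. Dividing the sulfadoxine dose by the labelled ratio of five gives the same answer and is equally valid here.

Fifth, add the daily amounts for the course. Three complete injections supply 37.5 mg/kg of sulfadoxine and 7.5 mg/kg of trimethoprim. Repeat the calculation for every lamb, since rounding to syringe graduations produces small differences between animals.

Finally, report the group mean and range for each drug, together with the product, route and dosing interval. State that the values are administered doses calculated from labelled content. The water meter readings do not enter the calculation, and there is no reason to sample the troughs. Plasma measurements would be needed to describe blood concentrations over time, but the requested table can be completed from the records already in hand.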